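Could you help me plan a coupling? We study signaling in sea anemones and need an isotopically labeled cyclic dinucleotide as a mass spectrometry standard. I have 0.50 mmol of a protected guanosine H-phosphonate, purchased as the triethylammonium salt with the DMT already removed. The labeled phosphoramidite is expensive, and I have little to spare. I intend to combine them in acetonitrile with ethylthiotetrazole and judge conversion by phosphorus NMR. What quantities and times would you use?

A quick run could show little coupling and lead you to blame the amidite or activator, when the H-phosphonate had simply stayed out of solution. Isolated triethylammonium salts can be barely soluble in acetonitrile, which neither ethylthiotetrazole nor extra pyridinium trifluoroacetate addresses. Treat yours with dichloroacetic acid and pyridine even though its DMT is gone.

1. Confirm that the remaining protecting groups can withstand brief exposure to acid.
2. Take up your 0.50 mmol in 6 mL of dichloromethane. Add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes.
3. Add 0.73 mL of pyridine, which is about twice the molar amount of acid.
4. Remove the solvent and co-evaporate three times with anhydrous acetonitrile. Avoid any extraction or column, which could bring back the triethylammonium form or remove pyridinium dichloroacetate, the likely activator.
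5. Add 1.25 mL of anhydrous acetonitrile and inspect the flask. This is your most important check, so keep the labeled amidite sealed until the residue has dissolved.
6. Add 0.65 mmol of amidite in 3.75 mL of dry acetonitrile. Stir for 10 minutes at room temperature, leaving out the ethylthiotetrazole.
7. Examine a dry aliquot by phosphorus NMR. Look for the phosphite triester near 140 ppm and the H-phosphonate near 0–6 ppm. The latter is retained in the product, so its presence does not signal failure. If the reaction stalls with solid present, deal with solubility first.
8. Oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes, then perform your normal quench, detritylation and cyclization.

The treatment may work by generating the H-phosphonic acid, although the actual species is uncertain. Support for it is qualitative and may not extend to your nucleoside, so rehearse on a small portion with unlabeled amidite and scale the quantities to what remains.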